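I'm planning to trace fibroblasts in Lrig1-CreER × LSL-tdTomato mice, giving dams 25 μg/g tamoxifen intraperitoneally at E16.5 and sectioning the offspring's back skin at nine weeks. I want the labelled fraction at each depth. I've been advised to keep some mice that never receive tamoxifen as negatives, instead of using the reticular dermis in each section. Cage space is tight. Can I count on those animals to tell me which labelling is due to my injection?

Yes, at the level of each compartment. They measure how much label appears without your injection, so the excess in induced mice is what you can attribute to it. They won't identify the history of an individual red cell, but your question doesn't require that.

The reticular dermis cannot substitute for them. With efficient induction, which your dose can give, adult back skin has label in reticular fibroblasts, as well as in the dermal sheath and occasional Sca1+ cells of the fat layer. Demanding a blank reticular layer would cost you good animals.

Here is how I would set it up.

1. Leave a pregnancy uninjected and keep about three offspring carrying both alleles. Littermates of induced pups won't do, because they shared the exposure.
2. Collect both groups at the same age and hair cycle stage. Lrig1 is expressed by few fibroblasts in telogen but almost half in anagen, which makes postnatal recombination without tamoxifen one possible source of label.
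3. Stain for PDGFRα and image both groups alike, through the whole skin thickness. Add Sca1 if you want a lower dermal marker.
4. Outline all dermal compartments, giving the sheath its own region so that it isn't counted as reticular dermis.
5. For every animal and region, calculate tdTomato+ PDGFRα+ cells divided by total PDGFRα+ cells.
6. Subtract the never-induced mean for that region from each induced value.

Where induced mice exceed background, report the difference as the result of your injection, however deep it lies. Where both groups have similar label, don't assign those cells an E16.5 origin. If neither has reticular or adipocyte layer label while the induced upper dermis is well marked, describe the trace as restricted under your conditions.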